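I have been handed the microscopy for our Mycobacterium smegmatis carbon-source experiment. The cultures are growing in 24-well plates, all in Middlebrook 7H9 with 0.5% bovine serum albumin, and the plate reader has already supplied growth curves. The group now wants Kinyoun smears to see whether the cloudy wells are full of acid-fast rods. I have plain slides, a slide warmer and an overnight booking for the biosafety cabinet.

My main problem will be keeping the cells on the glass. Heated albumin holds broth smears poorly, so a crowded well could look empty after rinsing. Following the heat with UV-C makes that same albumin a good adhesive. The cabinet has a germicidal lamp, so I need nothing extra.

I will spread 40 µL per 1 cm circle, let it dry fully, and give it 2 hours at 65°C. The slides will then lie face up and uncovered under the lamp, with the cabinet closed, for at least 4 hours before staining. I won't assume that this kills the cells.

I don't know this lamp's strength, and UV can weaken acid-fast staining. I'll therefore try 4, 8 and 16 hours on triplicate smears from one well, each with a partner under dark paper. Haze won't prove success, since medium alone leaves it. I'll code the slides, count 100 fields at 1,000×, and take the shortest time giving plentiful, well-stained rods.

Debris will stick too, so I want a medium-only slide. Wells with little growth will need their own validation.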